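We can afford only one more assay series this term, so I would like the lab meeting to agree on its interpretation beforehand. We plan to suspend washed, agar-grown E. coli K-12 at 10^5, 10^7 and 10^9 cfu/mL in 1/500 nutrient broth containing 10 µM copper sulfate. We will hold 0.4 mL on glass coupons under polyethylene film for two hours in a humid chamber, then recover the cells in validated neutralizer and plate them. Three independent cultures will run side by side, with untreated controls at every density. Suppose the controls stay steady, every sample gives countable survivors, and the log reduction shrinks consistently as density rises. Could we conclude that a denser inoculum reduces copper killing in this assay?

Ten micromolar copper supplies about 6 × 10^15 ions per millilitre. That is roughly 60 billion per cell at the lowest density and six million at the highest. Cell surfaces can bind millions of metal ions each, so the densest suspension could substantially lower the free copper concentration. This would be a way in which density reduces killing, however, and the proposed conclusion makes no claim that individual cells become more resistant.

Dense suspensions could also carry more material from the agar or use up oxygen faster under the film. Washing removes most soluble carryover, and all samples receive the same dilute broth. Oxygen depletion and substances released by the cells during exposure are themselves consequences of density in this assay. If starvation, drying or growth were changing the counts independently of copper, the untreated controls at that density would shift, and they are assumed to stay steady.

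Treated samples also bring copper into the recovery step, which their controls do not. Continued killing there could exaggerate the reduction in sparse suspensions, but the validated neutralizer addresses this. Losses on the glass and film are shared with controls of the same density and should largely cancel in the ratio.

Counting limits could create a trend if some plates were blank or overcrowded, but every sample is assumed to give countable survivors. Each log reduction is therefore a measured proportion, which would stay constant if density had no effect. Plating noise is unlikely to produce the same ordering repeatedly, since three densities fall in the predicted order by chance one time in six, and three independent cultures would all do so about one time in 216.

Yes, the meeting can agree with good confidence that this outcome would show that a denser inoculum reduces copper killing, measured as log reduction, in this assay. None of these concerns undermines that reading, and the series should go ahead as planned.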